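It is easy to read an empty sequencing result as a healthy patch of grass. However, small RNA sequencing finds viruses through fragments made by the plant's defences. Heavily infected pools can yield almost none, possibly because those defences are quiet, and direct testing by RT-PCR reveals the infection.

Blank antibody staining of the copper pump ATP7A invites a similar mistake. The protein shows up mainly when concentrated in the Golgi, so a variant spread through the cell seems destroyed, although a Western blot finds normal amounts. Both methods attach a second requirement to the thing they are supposed to detect.

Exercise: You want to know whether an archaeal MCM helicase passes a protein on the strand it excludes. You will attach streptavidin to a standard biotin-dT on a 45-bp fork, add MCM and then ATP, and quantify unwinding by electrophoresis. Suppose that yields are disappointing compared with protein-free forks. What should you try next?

Solution: Strand separation requires the ring to assemble on DNA before it moves. Loading thus corresponds to fragment production in the plant and Golgi concentration in the cell. If it fails, a helicase capable of bypass will look blocked. For the related helicase CMG, a pre-bound roadblock can halve unwinding, apparently by hampering loading. For MCM this is only a suspicion.

The earlier cases call for another detector, but here you can change the order. Load MCM on bare forks with ATPγS, after piloting conditions that allow binding without unwinding. Add the roadblock to saturation, then ATP with free biotin. Compare roadblock-first and roadblock-free reactions; recovery with MCM first would point to loading.

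Streptavidin also detaches from standard biotin-dT in duplex DNA, which could fake that recovery. Use traptavidin or a PEG4 spacer, and confirm that the duplex retains it in free biotin, without helicase, at your assay's temperature and duration.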